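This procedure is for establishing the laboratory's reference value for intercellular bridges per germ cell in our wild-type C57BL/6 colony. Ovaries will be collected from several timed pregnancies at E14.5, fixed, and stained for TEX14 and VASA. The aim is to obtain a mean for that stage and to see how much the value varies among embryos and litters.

1. **Confirm the age and genotype on the collection sheet.** TEX14 counts mislead in comparisons that include E12.5, when the marker labels only about half of RacGAP rings and so makes later counts look like a gain. This collection is entirely wild-type E14.5. TEX14 then labels about 90% of those rings and is adequate by itself.
2. **Stain for TEX14 and VASA as usual.** The few rings that RacGAP would add barely alter the count, whatever they are, so a third antibody is unnecessary.
3. **Collect stacks at 0.5 µm z-steps with fixed settings.** Close spacing helps distinguish small rings from specks.
4. **Score three optical sections 10 µm apart.** This spacing avoids counting a ring twice.
5. **Count germ cells and the TEX14 rings between them.** Use a single rule for partly labeled rings so that scorers agree.
6. **Divide rings by germ cells for each ovary.** This allows for differences in how many cells were sampled. Record the mean and spread, by litter, as the colony's E14.5 reference.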